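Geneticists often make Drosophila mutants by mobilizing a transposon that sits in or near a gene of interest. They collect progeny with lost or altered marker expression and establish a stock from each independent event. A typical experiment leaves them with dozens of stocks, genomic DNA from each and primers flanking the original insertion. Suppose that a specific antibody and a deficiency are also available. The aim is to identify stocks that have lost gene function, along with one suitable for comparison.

**1. What is the customary screen, and where does it fail?**

It uses PCR to find deletions reaching exons and treats normal-sized products as precise excisions. Yet a completely excised line with intact exons can lack detectable protein, so a useful mutant may be discarded or adopted as the control. Only one characterized allele supports this, and its frequency is unknown.

**2. Which screen should come first?**

Validate the antibody on null tissue, then stain every stock, homozygous or over the deficiency, with positive and null controls. Take S as background-subtracted mean intensity in unsaturated images, and compute (S_line − S_null)/(S_control − S_null). Pursue stocks consistently below normal control variation. The comparison stock must show normal protein and phenotype. Start with PCR only if the antibody is unreliable or a coding deletion is required.

**3. What establishes a weakly staining stock as an allele?**

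It should fail to complement the deficiency and be rescued by cDNA. Afterward, sequence the complete locus, including introns, against the parental chromosome and a precise excision. Retain the allele even if no change looks damaging.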